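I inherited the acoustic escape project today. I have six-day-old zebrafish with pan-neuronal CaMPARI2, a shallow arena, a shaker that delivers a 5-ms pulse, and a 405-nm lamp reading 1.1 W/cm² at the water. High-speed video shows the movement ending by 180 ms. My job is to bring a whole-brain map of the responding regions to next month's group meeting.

My instinct is to catch the calcium before it fades, but that assumes convertibility peaks immediately. It seems to lag, perhaps because calcium accumulates and the protein changes state slowly. Light at 250 ms would probably leave me with a weaker, less repeatable map than light at 500-750 ms. The video therefore cannot set my trigger.

I will provisionally illuminate from 750 to 1,000 ms after each shake. A hundred repeats, 45 s apart, give 25 s of light in about 75 minutes. My controls will be lit during the 250 ms just before each shake, and I will compare escape rates because the fish can see the lamp.

The delay does not seem to hold for everyone, so I need my own check. Ten fish each at 250, 500, 750 and 1,000 ms should do, scored on auditory and reticulospinal regions that I list today.

For the meeting, I will register the stacks and plot log2(R / median control R) by region and fish, with R being red/green.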